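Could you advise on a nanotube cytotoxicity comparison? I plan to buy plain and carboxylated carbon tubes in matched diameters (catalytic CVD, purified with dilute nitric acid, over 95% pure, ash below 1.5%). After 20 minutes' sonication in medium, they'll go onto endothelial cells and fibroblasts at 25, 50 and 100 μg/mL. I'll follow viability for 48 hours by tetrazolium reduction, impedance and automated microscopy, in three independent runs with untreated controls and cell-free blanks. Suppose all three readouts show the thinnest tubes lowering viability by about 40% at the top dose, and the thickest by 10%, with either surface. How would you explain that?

At equal mass, thinner tubes provide more surface area and many more tubes. For similar lengths and densities, halving the diameter roughly doubles the area and quadruples the number.

Residual catalyst could also vary with diameter, but your ash limit allows at most about 1.5 μg/mL at the top dose, or roughly 25 μM iron, nickel or cobalt if it all dissolved. Killing this many cells would usually take around 100 μM or more, and metal that survives acid washing is largely enclosed in carbon. It is an unlikely main cause.

Tetrazolium assays were developed for soluble compounds and assume that the test material neither absorbs light nor binds formazan. Nanotubes can do both, and cell-free blanks only partly correct for this. However, dye binding cannot explain matching losses by impedance and microscopy.

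I would read this as real, moderate, diameter-dependent toxicity, most likely because thinner tubes make more contact with cell membranes and are taken up in greater numbers, with carboxylation mattering little. Replot the three doses against surface area to see whether the curves converge, and use your images to distinguish cell death from slower growth.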